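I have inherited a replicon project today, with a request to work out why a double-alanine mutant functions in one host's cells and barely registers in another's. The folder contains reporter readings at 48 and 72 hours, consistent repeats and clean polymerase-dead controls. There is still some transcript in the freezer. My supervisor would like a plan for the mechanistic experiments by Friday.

I know what went into those cells, but I have nothing showing what replicated. A rare wildtype revertant could have taken over by 48 to 72 hours, even without spread. If so, both hosts need these residues, and I would be explaining a tolerance that does not exist. Consistent repeats cannot reassure me, because selection can recur.

My first job is therefore to sequence RNA from the permissive cells. I will sample at 4, 12, 24, 48 and 72 hours, remove DNA, and amplify across the site, with a control lacking reverse transcriptase. The frozen transcript gives me my baseline. For each changed base, I will plot wildtype peak height over total peak height, remembering that I could miss anything under 10 to 20 percent. If RNA levels sit near the dead control, I will read the negative strand.

If wildtype climbs, I will score reversion and repeat from a newly verified clone in case of contamination. Otherwise, I will sequence the remaining replicon and compare early kinetics before proposing any mechanism.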